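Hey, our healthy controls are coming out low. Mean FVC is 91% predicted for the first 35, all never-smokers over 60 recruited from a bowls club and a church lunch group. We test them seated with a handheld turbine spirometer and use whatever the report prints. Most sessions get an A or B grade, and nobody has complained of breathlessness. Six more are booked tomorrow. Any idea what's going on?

My best bet is that you're missing the end of the breath. Older people empty slowly, and a turbine can stop registering at low flows. An A or B grade mainly shows repeatability, so consistently short blows can pass. Healthy volunteers should average around 100%, and 91% in 35 people is unlikely to be chance.

The quickest check is to look at their mean FEV1 percent predicted and ten volume-time curves. Normal FEV1 with a high FEV1/FVC and curves still rising at the end points to early termination. Coach them to continue until the volume changes by less than 25 mL in a second, or for 15 seconds. If recording stops while they're still blowing, suspect the turbine or an automatic stop setting.

If FEV1 and FVC are equally low, check the predicted values next. Find out which equation and ethnicity the device uses, and rescore a few people in the free GLI online calculator. Measure height without shoes, because older people often quote their younger height, and 3 cm too much costs about four percentage points.

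If that's all fine, suspect under-reading or incomplete inspiration. A 3 litre syringe should read within 3% at slow, medium and fast flows; clean or replace the turbine if it doesn't. Check that the body temperature (BTPS) correction is set as the manual specifies, since it can be worth up to about 10%. For inspiration, urge them to fill completely before blasting out. Sitting is standard and wouldn't explain this.

Keep tomorrow's bookings, doing the syringe and settings checks first. Use a nose clip, watch the lip seal, leave well-fitting dentures in, and add a slow vital capacity before the forced blows. If it's more than about 200 mL larger, the forced test is leaving air behind.

If nothing turns up, retest five people at a hospital lung function lab. If the results agree, keep your controls and compare groups in litres, adjusted for age, sex and height.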